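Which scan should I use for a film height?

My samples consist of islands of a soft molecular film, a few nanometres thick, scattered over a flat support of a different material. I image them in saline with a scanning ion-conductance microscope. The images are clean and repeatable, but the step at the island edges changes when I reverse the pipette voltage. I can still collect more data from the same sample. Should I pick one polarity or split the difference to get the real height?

Best answer: Neither choice is reliable, because your two materials probably differ in charge. The pipette hovers furthest from nearly neutral surfaces and closer to charged ones of either sign. Flipping the voltage roughly mirrors this response, so splitting the difference leaves the more strongly charged material looking sunken.

If your film stacks, the simplest solution is a step between two identically charged layers, where the hovering distances cancel. For height above the support, use atomic force microscopy (AFM) near 100 pN, or model the gap as follows.

First, image one area in 150 mM NaCl at +100 and −100 mV with a 99% setpoint, allowing 2–5 minutes after the switch.

Second, flatten and register the images, subtract them, and read Δh = h(−100) − h(+100) from the spacing of the histogram peaks.

Third, convert this to charge contrast: σ_film − σ_support ≈ 5.8 Δh, using nm and mC/m². That factor is specific to these conditions.

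Fourth, compute the standoff d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves between −50 and +50 mC/m². Keep the surface mesh finer than the Debye length. Typical inputs are radii of 15 nm inside and 30 nm outside, a 3° half-angle and −25 mC/m² on the wall, but substitute your own geometry because the gap scales with radius.

Fifth, alternate the biases quickly while taking repeated approach curves on bare support. The simulated charge that reproduces their standoff difference is σ_support, and adding the contrast gives σ_film.

Sixth, evaluate t = h(V) − d(σ_film, V) + d(σ_support, V), and publish both uncorrected heights beside it.

The method has been checked only for a few gel-phase lipids on mica, and not in hopping mode. Verify your estimate with AFM or a stacked step, because the two corrected polarities will largely agree by construction.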